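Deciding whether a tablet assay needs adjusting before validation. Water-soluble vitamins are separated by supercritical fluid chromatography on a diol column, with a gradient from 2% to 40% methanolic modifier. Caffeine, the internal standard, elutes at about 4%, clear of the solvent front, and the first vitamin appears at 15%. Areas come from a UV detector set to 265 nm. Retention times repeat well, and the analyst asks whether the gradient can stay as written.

These areas are measured by absorbance in a flow cell, so no spray is involved. An early standard becomes a concern with electrospray detection, where CO2-rich effluent can make the spray pulse and put noise into every area ratio. In that case you would start a few points below the modifier level the first vitamin needs. A UV assay gives no such reason to change. Keep the 2% start, calibrate with vitamin-to-caffeine area ratios, and proceed with the normal checks of linearity, recovery and repeatability.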